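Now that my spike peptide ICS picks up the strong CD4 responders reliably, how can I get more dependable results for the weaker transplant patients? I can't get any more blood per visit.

Put more of your existing cells into the spike and negative control wells, and lower the background, because weak responses are usually limited by event counts. At 0.02%, 50,000 CD4s gives ten events and about 32% counting error, whereas 200,000 gives forty and about 16%, before background subtraction.

I'd drop secondary antigens, combine spike subpools and shrink the positive control to about 200,000 PBMC. Split the rest equally between spike and matched DMSO, at 1 to 2 million per well, and acquire the whole sample. Thaw with DNase and stain in the culture plate to limit losses. In lymphopenic patients, the clinical CD4 count helps you plan the split.

Make CD154 together with at least one of IL-2, TNF or IFN-γ your main readout. Coexpression has much lower background than single markers, and IFN-γ alone misses many vaccine-induced cells. If you stimulate overnight, CD154 alone can overcount responders even after background subtraction. This varies between labs, so check it on pre-pandemic PBMC before counting CD154-only cells. Exclude dead cells, monocytes and B cells. Resting overnight often improves the signal relative to background but costs cells, so compare it with a short rest on spare material. Six hours with 1 to 2 µg/ml per peptide and brefeldin A is a sound default. Keep anti-CD28/CD49d only if it helps the signal more than the background.

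Call responses from the counts, using a one-sided Fisher's test against DMSO plus a preset fold threshold, such as three times background. Report net frequencies for everyone, and label negatives with too few CD4s as unevaluable. Run each patient's visits together, and draw blood at drug trough where possible.

Before using patient vials, dilute a strong responder's stimulated cells into their own unstimulated cells after fixation, to see where your counting becomes unreliable. A weak healthy responder frozen in bulk then makes a useful control for every run.

If responses remain marginal, try a 20 to 24 hour OX40/CD137 AIM assay, which catches cells making little cytokine. A 10 to 14 day peptide expansion is better for establishing whether any response exists, though you lose the ex vivo frequency.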